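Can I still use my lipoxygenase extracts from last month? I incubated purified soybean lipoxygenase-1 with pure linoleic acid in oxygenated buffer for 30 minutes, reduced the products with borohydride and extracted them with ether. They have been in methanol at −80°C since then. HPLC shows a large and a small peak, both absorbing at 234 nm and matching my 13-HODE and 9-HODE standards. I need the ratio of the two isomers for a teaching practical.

Best answer: Yes, go ahead and integrate them as usual.

Methanol storage becomes a concern when an extract may contain a leukotriene A-type epoxide. The 15,16-epoxytriene made from α-linolenic acid apparently lasts through neutral incubation and ether extraction, and methanol gradually turns it into a 1:1 pair of 9-methoxy-16-hydroxy artifacts. The clues would be triene bands near 260, 270 and 280 nm, along with two equally abundant diols and a vicinal diol.

Your substrate, however, is linoleic acid. It has only two double bonds, and this route to an epoxytriene needs at least three. Your products are ordinary hydroxy fatty acids with a conjugated diene, as their spectra and retention times indicate, and cold methanol is a suitable solvent for them.

Make sure the peaks are resolved and within the detector's linear range. The isomers absorb almost equally at 234 nm, so divide the 13-HODE area by the 9-HODE area to get your ratio. You have no reason to change solvent or repeat the incubation.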